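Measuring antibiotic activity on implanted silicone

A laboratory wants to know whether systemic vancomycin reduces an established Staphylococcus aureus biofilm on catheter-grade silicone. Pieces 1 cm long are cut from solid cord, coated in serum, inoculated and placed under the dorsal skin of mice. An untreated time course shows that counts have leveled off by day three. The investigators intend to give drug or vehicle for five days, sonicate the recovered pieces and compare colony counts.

Before approving such a design, consider where on the implant the bacteria will live. Hollow tubing under the skin carries no flow, and its bore fills with tissue and immune cells. Bacteria inside may escape the drug yet still be recovered by sonication, making an active antibiotic appear weak. Tubing is therefore split lengthwise before inoculation and implanted with its open channel down against the tissue.

These pieces, however, are solid cord. All the biofilm grows on the exterior, and there is no bore to become plugged. They should be implanted whole, as proposed.

Plate a few spare pieces to confirm even adhesion, and place implants identically in all groups. On day three, collect a pretreatment group and begin dosing the others. After explantation, average log10 CFU across the pieces from each mouse. The log reduction is the vehicle group mean minus the treated group mean. A fall below the pretreatment count indicates killing rather than growth suppression alone.

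Repeat the experiment on a separate occasion. The result can be read in the ordinary way, as the activity of this regimen against biofilm exposed to tissue.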